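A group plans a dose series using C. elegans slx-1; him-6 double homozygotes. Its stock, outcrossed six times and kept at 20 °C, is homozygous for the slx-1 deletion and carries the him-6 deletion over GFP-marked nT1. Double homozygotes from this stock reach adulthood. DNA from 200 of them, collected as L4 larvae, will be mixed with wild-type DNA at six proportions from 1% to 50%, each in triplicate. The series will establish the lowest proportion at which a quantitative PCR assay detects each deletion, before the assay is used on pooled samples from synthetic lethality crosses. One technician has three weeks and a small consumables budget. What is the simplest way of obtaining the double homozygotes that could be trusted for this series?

The obvious route is to pick non-green L4 larvae from the balanced stock. Every animal is already homozygous for slx-1, so those lacking GFP-marked nT1 should be the double homozygotes.

I first wonder whether synthetic lethality would leave too few to collect. These animals reach adulthood, though, so they will be available at L4. Their survival may depend on maternal HIM-6, which would matter if I wanted to propagate them or study their phenotype. It cannot alter the deletions in their DNA, and L4 larvae carry no embryos to complicate the genotype.

Could a non-green animal still carry wild-type him-6? The aneuploid progeny of nT1 heterozygotes generally die early, and the balancer suppresses recombination across this region. Overlooking a green worm is more plausible, but one heterozygote among 200 animals contributes only one wild-type allele in 400, or 0.25%. That would turn a nominal 1% mixture into 1% × 0.9975, or about 0.998%, which is immaterial. Widespread balancer breakdown would matter, but should be uncommon and easy to detect.

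I also ask whether the standards could behave well while misrepresenting later pools. Background mutations are unlikely to affect two short amplicons, particularly after six outcrosses. Unequal amounts of bacterial DNA in the mutant and wild-type preparations could distort proportions based on mass, but that is a risk in preparing the mixtures, and a more elaborate source of mutants would not remove it.

So I would hand-pick 200 non-green L4s from the existing stock at 20 °C, wash them and extract them as a pool. I am confident this will give suitable DNA within a few picking sessions. I would check an aliquot by PCR for both deletions and the absence of appreciable wild-type alleles, and match the mutant and wild-type DNA using a single-copy worm locus before mixing.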